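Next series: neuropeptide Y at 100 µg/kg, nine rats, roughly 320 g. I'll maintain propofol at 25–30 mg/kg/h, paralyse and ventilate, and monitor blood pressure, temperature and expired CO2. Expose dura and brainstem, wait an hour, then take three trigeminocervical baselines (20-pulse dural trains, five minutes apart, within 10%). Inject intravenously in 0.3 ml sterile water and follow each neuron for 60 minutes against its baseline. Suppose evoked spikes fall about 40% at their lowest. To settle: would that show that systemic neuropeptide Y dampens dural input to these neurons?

Because each neuron is compared with its own baseline, the main alternative is that something else changes during that hour. The water is a weak candidate. A 320 g rat has roughly 20 ml of blood, so 0.3 ml is about 1.5% of that, and it soon spreads through roughly 200 ml of body water. Given slowly, it might cause a brief disturbance, but hardly a 40% loss of evoked spikes.

Drift deserves more thought, since three baselines spanning ten minutes cannot guarantee an hour's stability, and picking the lowest point exaggerates any fall. Still, you have a settling period, a steady infusion, controlled temperature and CO2, and short trains separated by minutes of recovery. With baseline variation within 10%, choosing the minimum might produce an apparent dip of roughly 10–15%. Reaching 40% across nine rats would take substantial, consistent deterioration or deepening anaesthesia, which is unlikely with stable physiology and spike shape. A few water-only rats would measure this background and sharpen your estimate of the effect.

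This dose will probably also raise blood pressure, which can shift the electrode or alter firing. That response should peak early and subside, so your pressure trace and spike waveforms will let you check it. Inhibition that persists as pressure recovers, with the unit still well isolated, would be hard to explain that way.

So yes, a consistent fall of about 40%, developing after injection and spanning neighbouring time points, would be good evidence that systemic neuropeptide Y dampens these neurons' responses to dural input. Report the whole time course, since the lowest point slightly overstates the effect. It would not tell you which receptor is involved, or whether the peptide acts on the afferents, on the recorded neurons or elsewhere in the circuit.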